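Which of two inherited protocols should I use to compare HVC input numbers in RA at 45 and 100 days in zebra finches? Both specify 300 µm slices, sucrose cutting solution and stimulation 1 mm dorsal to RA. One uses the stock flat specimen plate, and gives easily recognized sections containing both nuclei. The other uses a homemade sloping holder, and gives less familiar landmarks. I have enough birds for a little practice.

Ask what each protocol does to the tissue between the electrode and the cell. Seeing two structures in one section is reassuring, but their connections may arc outside it, much as a road between two towns can run off the edge of a map. Only connections contained for the whole tested distance will respond.

Your flat plate gives straight parasagittal sections. These catch HVC and RA because the two are about the same distance from the midline, yet probably sever some of the axons descending to RA. You would still get responses, but your counts would be too low. If the loss differed with age, you could report pruning that the blade had done.

I'd favor the sloping holder, since oblique sections can keep inputs that parasagittal ones lose. Check that it rises at about 26°, and glue each hemisphere on its medial face with the dorsal side downhill. Select the slice with the most RA, over 600 µm across, and the most entering fibers.

The case for this angle is only anecdotal, so spend your practice birds, at both ages, cutting one side each way. Judge by maximal evoked current, counting a response as maximal only if a threefold stronger stimulus adds nothing. Higher maxima with unchanged single-fiber currents would mean better preservation. If you see no benefit, check the holder's orientation and try adjacent angles, then standardize before collecting data.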